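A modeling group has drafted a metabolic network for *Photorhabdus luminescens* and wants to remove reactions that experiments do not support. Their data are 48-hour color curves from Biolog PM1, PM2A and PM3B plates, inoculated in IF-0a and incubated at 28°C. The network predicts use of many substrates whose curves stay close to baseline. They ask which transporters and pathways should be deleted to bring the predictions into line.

These cells were suspended in IF-0a, which is reported to inhibit *Photorhabdus* growth and respiration. The plates need repeating before any reaction is deleted, and the right conditions follow from how a well gains color.

Color accumulates when respiring cells reduce a dye. A strong signal depends on usable carbon, usable nitrogen and a fluid that permits metabolism. A flat curve therefore counts against the test substrate only when the other conditions are met.

1. The fluid affects every well, so replace it first. Prepare sterile, ammonium-free M9 with 12.5 mM Na₂HPO₄, 22 mM KH₂PO₄, 8.5 mM NaCl, 2 mM MgSO₄ and 0.1 mM CaCl₂ at pH 6.8, plus 1× Dye Mix A.
2. The evidence is narrow and the size of the inhibition is unreported, so isolate that variable. Compare M9 and IF-0a with equal cells and dye, supplying mannose and Casamino Acids to both. Less color in IF-0a points to the fluid.
3. A carbon test needs usable nitrogen, and the strains examined could not use inorganic forms. Add 0.05% w/v Casamino Acids for PM1 and PM2A. Since amino acids carry carbon too, titrate to the lowest level giving strong color with mannose and little without.
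4. A nitrogen test needs carbon without additional nitrogen. Give PM3B 20 mM D-mannose alone, and verify that glutamine outperforms no nitrogen.
5. Comparable curves need equal inocula. Suspend 48-hour LB colonies in the matching mix at 85% transmittance, dilute 1:100 and dispense 100 µL per well.
6. Signal must be distinguishable from background. Read triplicates every 15 minutes for 48 hours at 28°C, and require a consistent excess over each plate's negative control.

Now simulate the medium actually used, including its supplements. Persistent disagreements identify reactions worth reviewing, although predictions of growth still need a growth assay because the dye reports respiration.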